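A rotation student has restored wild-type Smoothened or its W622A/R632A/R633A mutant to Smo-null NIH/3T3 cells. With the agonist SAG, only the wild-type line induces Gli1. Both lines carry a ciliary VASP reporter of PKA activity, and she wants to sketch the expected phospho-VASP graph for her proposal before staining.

Phospho-VASP records phosphorylation of one ciliary peptide, whereas Gli1 induction requires the entire downstream pathway. It follows that transcription can fail while reporter suppression survives. This mutant behaves that way, so draw its bar low. Inferring a high bar from Gli1 could miss by the whole gap between null and rescued cells.

For weakened suppression, add A635S, designed to make the pseudosubstrate something PKA phosphorylates and releases. Measure both outputs separately in every line, including null cells. Support is thin and varies between labs, so test the sketch against those measurements.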